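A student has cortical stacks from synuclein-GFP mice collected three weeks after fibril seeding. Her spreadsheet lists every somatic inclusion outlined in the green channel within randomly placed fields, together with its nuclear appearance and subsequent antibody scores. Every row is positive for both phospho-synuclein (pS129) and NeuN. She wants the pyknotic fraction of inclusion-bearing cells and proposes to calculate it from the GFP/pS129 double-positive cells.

Start with N cells containing GFP inclusions, of which a fraction q lacks pS129. If pyknosis occurs at rate a in these and at rate b in the remainder, there are Nqa + N(1 − q)b pyknotic cells. Dividing by N gives

P = qa + (1 − q)b.

Counting double-positives returns b, so it falls short by q(a − b). This matters when unstained inclusions are present and concentrated in dying cells, as can happen in these mice.

Her inclusions were outlined from GFP in random fields, so negatives had every chance to enter the spreadsheet. None did. Thus q = 0 in this sample, and P = b exactly.

A pooled fraction can also mislead when long-surviving astrocytes swell the denominator. All her cells carry NeuN, so there is no mixture to separate.

She should proceed as proposed. For each mouse, she divides pyknotic double-positive cells by all double-positive cells, then reports the mean and confidence interval across mice as the pyknotic fraction of inclusion-bearing neurons at three weeks.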